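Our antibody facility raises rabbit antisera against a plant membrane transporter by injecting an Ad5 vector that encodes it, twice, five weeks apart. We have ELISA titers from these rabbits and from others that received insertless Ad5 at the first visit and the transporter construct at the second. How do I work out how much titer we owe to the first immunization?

Each titer reflects the animal's history with both antigen and carrier. In mice, previous Ad5 commonly cuts or blocks antibody and CD8 responses to Ad5-encoded proteins, making priming look too good against insertless controls. Occasionally antibodies increase, as with fiber-displayed epitopes or, for unknown reasons, Friend virus antigens.

Repeat with buffer-first rabbits as your reference, and calculate twice-immunized minus buffer-first mean log titers. Mouse findings vary by lab and may not transfer, so check insertless-first minus buffer-first too. Should T cells or protection ever matter, estimate that difference separately for each.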